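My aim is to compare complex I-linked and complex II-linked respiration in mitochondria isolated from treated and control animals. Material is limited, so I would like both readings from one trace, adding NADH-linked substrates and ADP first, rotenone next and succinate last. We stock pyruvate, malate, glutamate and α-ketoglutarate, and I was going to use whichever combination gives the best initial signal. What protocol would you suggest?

Choose glutamate and malate as your opening pair, and keep α-ketoglutarate for separate traces. The first substrates go on influencing respiration after complex I is blocked. Glutamate lets aspartate aminotransferase clear oxaloacetate, an inhibitor of complex II, whereas α-ketoglutarate pushes the reaction towards making it. This probably explains why an α-ketoglutarate start can cost well over a third of the succinate rate and make unequal groups look equal.

Load 10 mM glutamate and 2 mM malate, then take your first reading with 2 mM ADP and 10 mM pyruvate. Take the second after about 1.5 µM rotenone and 10 mM succinate, having titrated both. End with atractyloside to measure respiration without phosphorylation. Compare absolute rates as well as ratios, and verify your conclusion in a glutamate trace where succinate precedes rotenone.

Support for this effect is limited and comes from mouse brain. To gauge it in your tissue, split preparations between the two starts, divide the succinate rate with α-ketoglutarate by that with glutamate, and subtract the result from one.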